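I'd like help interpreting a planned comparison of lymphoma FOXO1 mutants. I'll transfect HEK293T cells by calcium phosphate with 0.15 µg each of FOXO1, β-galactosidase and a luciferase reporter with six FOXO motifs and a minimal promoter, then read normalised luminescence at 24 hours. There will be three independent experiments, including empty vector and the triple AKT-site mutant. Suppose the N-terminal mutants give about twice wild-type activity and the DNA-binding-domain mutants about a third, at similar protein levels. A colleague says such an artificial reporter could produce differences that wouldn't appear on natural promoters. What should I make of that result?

Let's trace the light backwards. Luciferase reports how much FOXO1 reaches the nucleus, binds the motifs and activates transcription. If the mutations did nothing, we would expect wild-type readings at these similar protein levels.

Could something else supply the signal? Endogenous FOXOs and basal transcription contribute, but empty vector measures that floor, and a shared background compresses differences. A β-galactosidase artefact would need two- to threefold shifts tracking mutant class, which is unlikely and would show in the raw readings.

Now we take your colleague's point. Six sites can amplify a change in occupancy, and natural promoters add chromatin and partner proteins, so the fold changes may differ there. But every variant faces the same reporter, and opposite effects require real differences between the proteins. The directions also make sense: N-terminal changes can weaken AKT and 14-3-3 restraint around Thr24, while DNA-binding-domain changes can weaken motif binding. A higher triple-mutant signal would show that the assay detects release from that restraint.

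We should read this as increased transactivation by the N-terminal mutants and reduced transactivation by the DNA-binding-domain mutants at canonical FOXO sites. If one-third matches empty vector, that loss could be nearly complete. Measuring endogenous targets in B cells would then establish which genes are affected, and by how much.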